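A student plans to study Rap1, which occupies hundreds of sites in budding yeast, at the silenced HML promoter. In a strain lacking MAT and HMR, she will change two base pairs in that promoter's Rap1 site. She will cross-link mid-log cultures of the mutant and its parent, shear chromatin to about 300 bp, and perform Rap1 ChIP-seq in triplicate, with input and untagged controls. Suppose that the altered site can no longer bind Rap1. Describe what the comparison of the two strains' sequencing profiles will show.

The parent will show a Rap1 peak at the HML promoter, and in the mutant that peak will fall to or near the background set by the input and untagged controls. The hundreds of other Rap1 peaks, including those at ribosomal protein genes and telomeres, will be essentially unchanged.

The mutation acts in cis, destroying one binding site while leaving the protein and its other sites intact. Freeing one site's worth of Rap1 makes no appreciable difference to the amount available elsewhere. Deleting MAT and HMR removes homologous sequences that would otherwise confuse the assignment of reads to HML, and two mismatches will not normally prevent reads from aligning.

Rap1 also binds the nearby HML-E silencer, but that site lies more than a kilobase from the promoter. With fragments of about 300 bp, the two peaks are readily resolved, so the silencer peak will persist without hiding the loss. Across the triplicates, a plot of mutant against parent enrichment should place the peaks along the diagonal, with the HML promoter standing out below it.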